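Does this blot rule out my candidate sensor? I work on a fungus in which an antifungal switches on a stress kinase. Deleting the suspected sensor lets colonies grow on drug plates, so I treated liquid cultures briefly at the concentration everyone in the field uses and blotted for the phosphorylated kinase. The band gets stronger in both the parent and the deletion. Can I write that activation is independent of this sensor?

You cannot tell until you know how your dose compares with the amount that stops growth. A large excess may enter the pathway by another route, even in a resistant mutant.

Estimate the parent's IC90, the concentration giving 90% growth inhibition, and divide your dose by it. Then repeat the treatment in both strains with vehicle and roughly 1, 10 and 100 times the IC90. For fludioxonil in Aspergillus fumigatus, a reasonable expectation is that signaling needs the sensor at the first two levels and partly bypasses it at the third. Your drug may have a different boundary, and plate values transfer only roughly to liquid.

Base your claim on the lowest doses that clearly activate the parent, and state the range where it holds. Measure target transcripts alongside the blot, comparing each strain with its own vehicle and with untreated parent, since deletion can shift resting phosphorylation. If the mutant stays flat, confirm that another stimulus still activates its kinase. Titrate again whenever you alter medium, culture age or exposure time.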